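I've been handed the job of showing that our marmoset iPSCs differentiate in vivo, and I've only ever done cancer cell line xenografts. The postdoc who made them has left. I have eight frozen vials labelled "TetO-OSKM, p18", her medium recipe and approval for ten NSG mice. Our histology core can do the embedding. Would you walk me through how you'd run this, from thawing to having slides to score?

I'd run a subcutaneous teratoma assay, allowing four to five months. The catch is that TetO-OSKM means doxycycline-inducible factors, so the cells may need dox to survive, even as established tumors.

- Thaw one vial into her exact medium, on her substrate (feeders if unknown), with 10 µM Y-27632 overnight. Bank more, and check mycoplasma and karyotype.
- If the recipe includes dox, withdraw it from some wells for three passages and check morphology and NANOG.
- Harvest at about 70% confluence as small clumps, since iPSCs tolerate dissociation poorly. Promptly inject 1 to 2 million cells per flank in 100 µL of cold 1:1 medium and Matrigel.
- Start with four mice, or six if the cells need dox. Dox-independent cells need none. Otherwise, with protocol approval, give 625 mg/kg dox chow from a few days before injection until tumors approach 10 mm.
- Measure twice weekly and collect dox-independent tumors at 10 to 15 mm, within your approved limits, usually at weeks 8 to 12. Dependent tumors can shrink fast off dox, so measure daily and collect a week after withdrawal, sooner if they halve or reach 5 mm. That timing is uncertain for marmoset cells, so check it on your first tumor.
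- Bisect, fix in formalin for 24 hours and request H&E at several levels.

Have a pathologist look for neural rosettes, cartilage and gut-like epithelium. For immature tissue, add βIII-tubulin, smooth muscle actin and SOX17, with a marker that distinguishes marmoset from mouse. If nothing grows, try the kidney capsule or testis in the remaining mice, with approval. Run embryoid bodies alongside as backup evidence.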